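When recognition depends on a feature that only the familiar cases are sure to have, unfamiliar ones are lost without being evaluated.

Computational drug screening provides an example. Modellers often retain only receptor structures that bind a reference molecule in its known orientation. A rejected structure can be the best at finding active compounds, possibly because its pocket fits other chemical families. Testing only the retained structures can never expose that loss.

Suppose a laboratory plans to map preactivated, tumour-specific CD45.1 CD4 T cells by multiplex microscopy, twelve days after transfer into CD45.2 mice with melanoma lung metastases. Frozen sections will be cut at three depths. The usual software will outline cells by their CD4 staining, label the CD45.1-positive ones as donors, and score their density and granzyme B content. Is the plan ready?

The outlining step acts like the orientation requirement. A donor without CD4 never becomes an object in the analysis, however clear its congenic stain, and inspecting the outlined cells will reveal nothing amiss.

By flow cytometry, such lungs can hold a large CD4-negative donor population within a week. These cells express more granzyme and kill better, but co-produce cytokines less often. Requiring CD4 consequently understates abundance and cytotoxicity and favours polyfunctional cells. The sections probably suffer the same bias, although its size there must be measured.

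Revise the analysis before running it. Outline cells from a nuclear stain and identify donors by CD45.1, setting the threshold on tumour sections from mice given no cells. Only afterwards classify them by CD4. Report density and granzyme B for all donors and both classes, and cross-check the negative fraction by flow cytometry of unstimulated cells from another lobe.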